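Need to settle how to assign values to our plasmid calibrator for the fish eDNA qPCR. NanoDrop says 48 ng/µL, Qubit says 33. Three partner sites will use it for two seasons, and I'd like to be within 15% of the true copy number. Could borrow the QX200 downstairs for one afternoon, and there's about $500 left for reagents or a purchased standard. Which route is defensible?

Use the QX200, since it counts amplifiable copies and 15% is realistic. NanoDrop also reads RNA and nucleotides, while Qubit can underread supercoiled plasmid.

Spend the money on supermix, droplet consumables and an enzyme that cuts once outside the amplicon. Linearize the whole batch beforehand and check it on a gel. Using the Qubit estimate, make three independent dilution series, ideally by weight, to roughly 200 and 1,000 copies per µL of reaction. Run triplicates with your eDNA assay, plus blanks. Report the mean with an uncertainty covering dilution and droplet volume.

Send everyone concentrated single-use aliquots in low-bind tubes containing TE and carrier, stored at −80 °C, and check stability each season. A purchased standard is only better if its copy number is certified.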